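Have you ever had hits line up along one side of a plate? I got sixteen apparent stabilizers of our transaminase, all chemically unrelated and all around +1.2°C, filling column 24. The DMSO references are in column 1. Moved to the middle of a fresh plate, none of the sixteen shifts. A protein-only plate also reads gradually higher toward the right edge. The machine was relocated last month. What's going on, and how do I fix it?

This is a position artifact, and your retest shows that the sixteen aren't real stabilizers. There are three plausible causes, likeliest first.

- The block heats unevenly. Wells running cool report a higher Tm, so the right side is probably lagging. Check that the machine is level, with clear vents and no drafts, then request a temperature uniformity test.
- The optics shifted during the move. Rerun the spatial, background and uniformity calibrations your model supports, especially if raw fluorescence also varies across the plate.
- The plate is seating or sealing badly. Clean the block, check lid contact, and look for volume loss on the right.

To separate them, load a fresh protein-only plate rotated 180 degrees. If the high readings stay on the machine's right, it's the instrument. If they follow the plate, look at sealing or dispensing order. Running a matching plate on another machine is a good cross-check.

Until it's fixed, scatter DMSO controls across the plate and compare compounds with their nearest controls. After servicing, aim for a protein-only plate that is flat within a few tenths of a degree.

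You can probably rescue the existing screen by subtracting the protein-only gradient, provided it reproduces. Call hits again afterward, because the gradient may also have inflated neighboring columns and hidden destabilizers.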